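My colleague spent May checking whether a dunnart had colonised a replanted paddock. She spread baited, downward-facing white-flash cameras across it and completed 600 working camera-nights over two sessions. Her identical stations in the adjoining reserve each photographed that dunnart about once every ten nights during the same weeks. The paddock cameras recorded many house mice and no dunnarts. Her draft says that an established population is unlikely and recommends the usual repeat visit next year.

Her reading is sound. Busy cameras mislead when the target rarely visits them even where it lives, and other animals are taken as proof of a good survey. Here the reserve stations readily recorded the dunnart itself, with the same setup and season.

At p = 0.1 per camera-night, the detection chance, 1 − (1 − p)^600, exceeds 99%, and still does at a tenth of that rate. She should include that figure and submit the report. Camera performance varies between studies, so she should check the reserve stations again on next year's visit.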